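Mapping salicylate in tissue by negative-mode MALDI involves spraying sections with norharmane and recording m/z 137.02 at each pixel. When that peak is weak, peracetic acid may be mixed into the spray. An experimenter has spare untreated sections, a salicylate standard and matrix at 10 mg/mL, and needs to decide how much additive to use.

Write the measured intensity as I(c) = A × Y(c), where A is the amount of salicylate and Y is its ion yield at additive concentration c. With equal deposits, A cancels, leaving the gain G(c) = I(c)/I(0).

Yield tracks the quality of the coating. At 1 mM, G stays close to one. Near 5 mM, crystals become small and uniform, and signal roughly doubles. By 10 mM, they are larger and uneven, and G is below one. Since one doubling separates benefit from harm, the steps must be smaller than twofold. A broad geometric series can land on both sides of the peak and reveal nothing.

Accordingly, dry equal droplets of 1 mM salicylate on triplicate sections and spray at 0, 2, 3.5, 5 and 7 mM. Calculate G and view the crystals on the tissue by polarized light. Select a fine, even coating with a gain beyond replicate variation, resolving ties downward. The supporting evidence is limited, so let this screen locate your own peak.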